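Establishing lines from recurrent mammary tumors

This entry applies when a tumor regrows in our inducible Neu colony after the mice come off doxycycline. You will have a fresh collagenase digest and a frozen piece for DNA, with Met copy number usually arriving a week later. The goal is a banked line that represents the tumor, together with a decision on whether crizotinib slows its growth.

1. Prepare doxycycline-free DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin, so the transgene stays off.

2. Split the digest on day one, maintaining half in 250 ng/mL hepatocyte growth factor (HGF). This step matters most. Met-amplified cells may still need the ligand their stroma supplied, and without it they could stall or be overgrown despite the other supplements.

3. Compare tumor and early-passage Met copies by qPCR against a reference gene and normal tissue, because a decline suggests the culture has drifted.

4. Freeze stocks before reducing HGF to the lowest dose preserving growth and amplification, so mistakes are recoverable.

5. Test vehicle and 500 nM crizotinib for three days, both with and without HGF, alongside a non-amplified line. Compare log2(final count/starting count) within each medium. Controls that barely divide can conceal sensitivity.

6. Blot phospho-Met to verify stimulation and inhibition.

Support for this practice is limited and varies among laboratories. Check each line's requirement, and omit HGF once independence is shown.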